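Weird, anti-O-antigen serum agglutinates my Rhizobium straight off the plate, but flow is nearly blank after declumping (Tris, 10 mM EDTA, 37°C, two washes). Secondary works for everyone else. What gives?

Your declumping step is the likeliest culprit. Warm Tris/EDTA is a classic way to release LPS, because it removes the divalent cations holding the outer membrane together, so much of your antigen may be leaving in the washes. Suspend the cells in PBS instead, pipette well and pass them through a 35 µm strainer. If they're slimy, use younger growth from TY rather than mannitol medium.

The quickest check is to split one suspension, treat half with EDTA, and run agglutination and flow on both, with secondary-only controls.

- If only the untreated cells stain, it's the EDTA, and dropping it should solve the problem.
- If both agglutinate but neither stains, the antibody may be pulling labeled cells into clumps that you filter or gate out. Look at ungated events and titrate the serum from 1:100 to 1:10,000 on about 10 million cells per ml. Check that the secondary matches your serum's species and isotype too, since IgM agglutinates strongly but is missed by an IgG-specific reagent.
- If the cells are bright under a microscope but blank by flow, you're probably recording noise. Trigger on side scatter in log mode and find them with a DNA stain.

If clumping remains unmanageable, fix in 2% formaldehyde for 20 minutes before dispersing more vigorously, or score binding by microscopy, where small clumps hardly matter.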